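A label can alter the behaviour it is meant to report. Chemists find a drug's RNA targets by crosslinking a probe to them and fishing it out. A built-in capture tag brings along unrelated RNAs that can bury the target, probably because the tag or its linker binds RNA weakly.

Microbiologists detect proteins that bacteria inject into cells by attaching a reporter enzyme. Some are delivered well with the reporter at only one end, possibly because it otherwise hides a signal. In both cases, the construct is mistaken for the original.

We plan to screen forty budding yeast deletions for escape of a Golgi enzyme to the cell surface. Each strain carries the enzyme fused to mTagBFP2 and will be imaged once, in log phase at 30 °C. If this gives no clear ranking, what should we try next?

Here too, one construct speaks for the native molecule, so anything its label adds is credited to the enzyme. The fluorophore corresponds to the capture tag, and surface signal to the unwanted RNA. Many yeast mTagBFP2 fusions show plasma membrane rings that come and go between experiments, for unknown reasons, so innocent deletions could rank as hits.

Switching ends helps the microbiologist, but here it keeps the suspect fluorophore. Instead, replace mTagBFP2 with GFP in the candidates and wild type, preserving promoter, linker, terminus and copy number. Image both versions together on at least three days, scoring each day separately. Accept only deletions that reproducibly give rings with GFP too.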